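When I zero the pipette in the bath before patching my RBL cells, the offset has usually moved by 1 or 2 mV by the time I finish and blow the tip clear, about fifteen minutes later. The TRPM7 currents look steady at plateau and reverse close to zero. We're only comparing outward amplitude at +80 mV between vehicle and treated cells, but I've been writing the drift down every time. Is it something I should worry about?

No, 1 or 2 mV over fifteen minutes is ordinary electrode drift. Even on the steep outward limb of TRPM7, it changes the amplitude at +80 mV by only a few percent, well below the usual variation between cells, and it should affect both groups alike. Your steady plateau and reversal near zero are reassuring too.

There's no need to correct the data. Keep zeroing before each cell, interleave vehicle and treated recordings, and carry on noting the drift, since it tells you when an electrode is wearing out. If it starts approaching 5 mV or jumping around, rechloride the pipette wire and check the bath ground.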